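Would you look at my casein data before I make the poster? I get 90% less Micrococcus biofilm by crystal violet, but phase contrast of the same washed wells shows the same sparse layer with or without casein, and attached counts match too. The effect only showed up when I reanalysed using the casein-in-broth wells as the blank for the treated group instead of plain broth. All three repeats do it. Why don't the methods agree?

The 90% reduction is most likely a blanking artefact, so I wouldn't put it on the poster. Your microscopy, counts and original analysis all agree that casein makes no detectable difference.

Casein sticks to polystyrene and binds crystal violet, which raises the sterile casein blank. Subtracting that blank assumes the same background is present in inoculated wells, but the bacteria may digest the casein or reduce its deposition. With such a sparse biofilm, a little oversubtraction removes nearly all the signal, and it would do so in every repeat.

Plot the raw readings for broth, broth with casein, and both inoculated groups. If the inoculated groups match and only the casein blank is raised, the subtraction accounts for the effect. To find out why, incubate casein broth with and without filtered culture supernatant, then stain the wells. Less staining with supernatant, along with clearing around colonies on milk agar, would support digestion.

For the poster, go back to plain broth as the blank for both groups. Show the counts and images, report no detectable effect on attachment under these conditions, and include the raw readings, with the sterile casein wells as a separate control, to show that casein interferes with the stain. Check that untreated cultures read clearly above plain broth, since otherwise the stain could not have detected inhibition. For another run, use attached counts as the main readout and try longer growth or another medium to get a thicker control biofilm.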